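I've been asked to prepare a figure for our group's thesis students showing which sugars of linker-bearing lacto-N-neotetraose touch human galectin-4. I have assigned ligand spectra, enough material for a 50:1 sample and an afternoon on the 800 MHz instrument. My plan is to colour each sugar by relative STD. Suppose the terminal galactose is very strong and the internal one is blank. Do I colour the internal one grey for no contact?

Grey would claim too much. Galectin-4 broadens that galactose until its STD cannot be measured, even at this excess, yet scaling would still hand me a tidy 100% elsewhere.

I need ordinary proton spectra with and without protein, relaxation filter off, in matching buffer at the same temperature and field. Where their overlay shows marked selective broadening, I lose trust in the entire colour scale. Two symbols make a workable substitute, one for clear STD and one for protein-induced broadening, meaning probable involvement. I'll draw it that way, leaving the galactoses unranked.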